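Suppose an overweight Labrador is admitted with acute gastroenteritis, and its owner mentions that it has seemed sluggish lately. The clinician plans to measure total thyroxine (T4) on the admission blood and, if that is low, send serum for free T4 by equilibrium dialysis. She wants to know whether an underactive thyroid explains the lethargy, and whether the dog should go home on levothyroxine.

Start with how a sample comes to be sent. Both hypothyroidism and acute illness lower total T4, so both kinds of dog reach the second test. Dialysis would separate them if illness always spared free T4. However, in acutely ill, hospitalised dogs with healthy thyroids, free T4 can be low when total T4 is low. When total T4 is normal, free T4 is almost always normal too.

Among sick dogs without hypothyroidism, let w be the fraction with low total T4. Let a be the chance of normal free T4 in that group, and b the chance in the rest. Then:

Overall fraction normal = w × a + (1 − w) × b.

Because b is close to 1, the overall figure exceeds a by about (1 − w) × (1 − a). That gap is small if a is high, but grows as a falls. This Labrador's serum will be sent only if total T4 is low, so its chance of a low reading despite a healthy thyroid is 1 − a.

Reported values of a vary between laboratories, from roughly 0.4 to 0.97. A misleading result could therefore be rare or more likely than not, which leads to these steps.

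1. Ask the laboratory for a, measured in sick dogs with low total T4 that later proved not to be hypothyroid.
2. If it cannot say, follow about 20 such dogs regardless of their free T4, and divide the number normal at admission by the total. Use the full range meanwhile.
3. If a is near 1, test during illness, since normal results help prevent wrong diagnoses. If many read low, postpone testing where possible.
4. Whatever a is, repeat low results once the illness has resolved. Two to four weeks after discharge is practical, though no interval is known to be best.

The last step matters most, because a mistake means lifelong medication. Even with two low readings, this Labrador should go home with a recheck appointment and no levothyroxine.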